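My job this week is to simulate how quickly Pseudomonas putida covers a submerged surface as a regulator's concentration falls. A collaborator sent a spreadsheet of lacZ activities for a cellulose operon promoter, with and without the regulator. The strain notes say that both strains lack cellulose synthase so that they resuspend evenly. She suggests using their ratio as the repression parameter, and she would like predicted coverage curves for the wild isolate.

Both strains lack cellulose synthase, whereas the cells I am simulating make cellulose. If the two deletions interact, my model could contain twofold repression where almost none exists. The evidence is only one promoter in another species, so this needs testing.

I will request the same reporter comparison in matrix-intact strains under the surface-growth conditions, and take my parameter and its interval from that ratio. If it is near one, I will drop the repression term. The synthase-deficient pair, rerun alongside, will serve only to test for genetic interaction.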